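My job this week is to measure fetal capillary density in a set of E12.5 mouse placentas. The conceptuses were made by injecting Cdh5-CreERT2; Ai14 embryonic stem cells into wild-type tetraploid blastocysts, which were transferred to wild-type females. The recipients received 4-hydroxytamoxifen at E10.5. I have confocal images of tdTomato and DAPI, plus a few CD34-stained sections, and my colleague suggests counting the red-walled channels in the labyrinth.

Red cells appear wherever a cell carrying both alleles had active CreERT2 during the pulse, and its descendants inherit the label. In an ordinary cross, that includes sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, though not MCT4-positive layer II. Maternal blood spaces then acquire red borders and can be mistaken for fetal vessels.

That requires trophoblast to carry the alleles, however. Here the trophoblast comes from the wild-type tetraploid host. The stem cells supply the embryo and extraembryonic mesoderm, including the placenta's fetal endothelium. Neither the trophoblast nor the mother can make tdTomato, so a red wall does identify a fetal vessel, and I have no need for extra syncytial stains.

I'll follow my colleague's suggestion. I'll sample fields systematically, count red-walled profiles, divide by the labyrinth area examined, and report one value per placenta. Isolated red blood-lineage cells won't count as vessels. As with any inducible reporter, I'll use the CD34 sections to check how much endothelium escaped labeling.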